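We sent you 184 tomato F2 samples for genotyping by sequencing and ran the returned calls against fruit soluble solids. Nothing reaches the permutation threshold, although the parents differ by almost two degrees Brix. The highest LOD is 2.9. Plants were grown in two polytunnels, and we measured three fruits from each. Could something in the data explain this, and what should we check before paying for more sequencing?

My best bet is limited power. A two degree Brix difference can be spread over several loci, and single F2 plants give noisy measurements. With 184 plants, you could easily miss loci explaining 5% of the variance each, and more sequencing would not fix that.

I would check these in order:

1. Look at environmental noise. Compare the tunnels, then include tunnel, position and harvest date as covariates, permuting within tunnels. Check agreement among each plant's three fruits, since ripeness, truss and watering all shift Brix. If replicated parents or F1 plants vary nearly as much as the F2, heritability is low.

2. Check the calls. Shallow sequencing often miscalls heterozygotes as homozygotes. Expect about 50% heterozygosity and a map of roughly 1,200 to 1,600 cM. If you see a heterozygote deficit or a much longer map, impute from read counts or mask calls below about eight reads. Look for gaps over 20 cM too, which are common between cultivated parents.

3. Test sample identity. Map a simple segregating trait, such as fruit colour or determinate habit. This is the quickest diagnostic, because a strong peak in the right place largely rules out scrambled samples. If it fails, compare plate layouts with plant labels.

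4. Revisit the model. Allow for dominance and try a multiple QTL model in R/qtl. Scan with and without fruit weight and growth habit as covariates, since adjusting for them can either reveal or remove a real Brix effect.

If the genotypes pass, spend the money on phenotyping. Grow three or four cuttings per surviving plant, or six to eight plants per F3 family, randomised across both tunnels, and sample fully ripe fruit from the same trusses. Treat the 2.9 peak as a candidate to retest. Buy more sequencing only if imputation cannot rescue the calls, and fill isolated gaps with a few KASP markers.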